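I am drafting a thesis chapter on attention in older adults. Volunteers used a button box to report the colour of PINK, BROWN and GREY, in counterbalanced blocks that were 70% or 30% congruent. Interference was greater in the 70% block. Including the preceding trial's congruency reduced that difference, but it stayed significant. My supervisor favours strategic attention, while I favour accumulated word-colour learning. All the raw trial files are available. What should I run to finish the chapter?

A quick write-up would credit the surviving difference to strategy or cumulative learning when a single memory could explain all of it. Seeing PINK brings back the button pressed for the last PINK, even with other words in between. Your covariate does not track this.

Begin with the step that matters most. With no rows yet removed, link every trial to the latest earlier showing of its word for that volunteer and block, in any colour. Set `match` to +0.5 when the button pressed then is correct now, and −0.5 when it is not. Also give ±0.5 congruency codes to that showing (`last_cong`), the preceding trial (`prev_cong`) and the present trial (`cong`).

Next, discard trials where any of those three involved an error, plus each word's first showing in each block. Check whether the congruency-by-block interaction depends on block position. If it does, examine first blocks separately to avoid carryover.

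Keeping the trials fixed, model response times with `cong * block_type` in a multilevel regression. Make three extensions, adding only `cong * prev_cong`, only `match`, or only `cong * last_cong`, which represents retrieved control states. Record the interaction and its confidence interval each time. Then include both retrieval terms and remove each in turn, comparing fit. Separation will be imperfect, because two congruent showings always share a response.

Finally, check the arithmetic. For k colours and congruent proportion p, congruent trials lead in match probability by p − (1 − p)/(k − 1). Your blocks give 0.55 and −0.05, so the interaction should fall by roughly 0.6 times the matching benefit. Laboratories disagree on how much retrieval explains, so verify this yourself.

Should nothing remain, report that the latest episode is a sufficient explanation, without claiming that control never operates. A remainder would not settle your disagreement, since this design confounds control with contingency learning.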